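To measure how flow inhibits lymphatic contractions, physiologists apply a pressure gradient along an isolated vessel. Gradients that work in short segments usually do nothing in healthy long ones, probably because greater resistance leaves too little shear at the wall.

Biochemists estimate one proteasome subunit's contribution by blocking it. An inhibitor dose chosen on the most sensitive proteasome subtype leaves another partly active, and the contribution is underestimated. The mechanisms differ, but both methods shortchange whatever needs a stronger test.

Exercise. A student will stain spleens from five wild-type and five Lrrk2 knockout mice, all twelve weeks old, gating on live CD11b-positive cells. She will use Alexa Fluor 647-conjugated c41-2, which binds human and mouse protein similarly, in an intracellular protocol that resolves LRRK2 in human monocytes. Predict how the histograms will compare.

Solution. Success on one target is being extended to a second, which will read as blank if it lies under the threshold. Human monocytes match the short vessel and the sensitive subtype. Analogy cannot place the mouse cells, but cultured mouse macrophages are known to contain about one-fifth as much LRRK2. The histograms may therefore overlap, probably through scarcity, tempting her to declare the protein absent or the antibody faulty.

A replacement clone may give the same picture. She should make her measurement group BAC transgenics (JAX 012466), which overexpress wild-type mouse Lrrk2 from its own promoter and reach human-like macrophage levels. Keeping knockouts in each run and a few nontransgenic littermates, she should titrate for the widest transgenic–knockout separation, then report the difference in medians as signal from overexpressed protein.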